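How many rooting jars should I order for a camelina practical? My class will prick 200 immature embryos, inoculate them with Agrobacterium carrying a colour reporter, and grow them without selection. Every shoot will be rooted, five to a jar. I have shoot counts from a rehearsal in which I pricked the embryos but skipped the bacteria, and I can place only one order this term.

**Best answer:** Most people would discount the rehearsal count for infection damage, but that could leave you short. Inoculating pricked camelina embryos can roughly double shoot formation or more, even though inoculating intact ones may do nothing. Your rehearsal is therefore no ceiling.

The evidence is thin, so before ordering, try three dishes of 20 embryos, both pricked and inoculated, without selection. Multiply shoots per starting embryo by 200 and divide by five. If you cannot wait, allow about three shoots per embryo, or 120 jars, and recount during elongation before filling them.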